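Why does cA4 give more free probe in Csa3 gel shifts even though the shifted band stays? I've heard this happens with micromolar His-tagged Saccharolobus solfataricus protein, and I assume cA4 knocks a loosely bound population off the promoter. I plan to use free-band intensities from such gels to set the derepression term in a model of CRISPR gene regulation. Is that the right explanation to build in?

Those intensities can't set that term. Under these conditions Csa3 precipitates with promoter and unrelated DNA alike, keeping probe out of the gel. By binding the protein, cA4 prevents visible precipitation, which is the likely source of the extra probe. It might do so by weakening nonspecific contacts, so don't write the effect off as an artifact. Promoter affinity in cleared solution changes little, although roughly twofold weakening remains possible.

Run unrelated DNA alongside at equal input. Express free, complex, well and smear signals as fractions of the DNA-only lane's total, and count the remainder as missing. That separates soluble complex from insoluble material, whereas a ligand-binding mutant would lose both release and solubilization.

For your parameter, spin for 5 minutes at 6000 rpm, check protein and DNA recovery, and measure affinity by microscale thermophoresis. Titrate both DNAs with no ligand, excess cA4 and a nonbinding analogue. Divide Kd with cA4 by Kd without it. If the promoter ratio rises beyond replicate error and the analogue's effect, model that much weakening. Otherwise, leave the release term out.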